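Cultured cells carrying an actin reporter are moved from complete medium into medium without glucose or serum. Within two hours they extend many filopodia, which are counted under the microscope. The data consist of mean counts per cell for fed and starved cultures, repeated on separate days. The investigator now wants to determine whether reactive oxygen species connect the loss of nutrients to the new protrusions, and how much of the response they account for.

The design follows from how the counts probably arise.

1. **Start with the source.** Suppose membrane NADPH oxidases release superoxide outside starved cells. It crosses membranes poorly, but dismutates into H₂O₂, which enters and promotes filopodia.

2. **Model the count.** Let F be the fed mean. The starved mean is S = F + P + U, where P depends on extracellular peroxide and U does not.

3. **Consider a general antioxidant.** It tests P only if it lowers peroxide. A superoxide dismutase mimic can instead supply more. This probably explains why 20 µM propyl gallate increases counts in starved U2OS cells while leaving fed cells alone. Demanding inhibition would lead you to reject a real dependence.

4. **Remove the signal.** Rinse twice and starve for two hours with 60 µg/mL catalase, using heat-inactivated enzyme as a control. Catalase stays outside cells, so complete removal gives a mean of C = F + U.

5. **Solve for its share.** Since S − C = P and S − F = P + U, the fraction inhibited is **(S − C) / (S − F)**. Calculate this central quantity for each independent experiment. A value near one implicates extracellular H₂O₂ in most of the induction. A value near zero leaves intracellular ROS possible.

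6. **Supply the signal.** The model predicts that two hours with 0.2 mM H₂O₂ in complete medium will lift counts above F. In other cell types, find a nontoxic effective dose and confirm that your catalase blocks it.

7. **Test the enhancement.** Apply propyl gallate to fed cells, starved cells, and starved cells with catalase, keeping ethanol constant. If it works by enlarging P, catalase should erase the increase. Measure length separately, since number can change alone.

The supporting evidence is narrow, and both the oxidase source and the dismutase mechanism are inferred. Propyl gallate oxidizing in medium could also yield peroxide, so step 7 identifies the mediator without establishing its origin.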